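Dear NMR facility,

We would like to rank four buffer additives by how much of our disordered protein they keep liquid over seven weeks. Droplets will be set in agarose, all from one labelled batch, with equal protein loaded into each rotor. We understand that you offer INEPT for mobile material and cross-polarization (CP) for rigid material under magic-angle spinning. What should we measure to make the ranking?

Dear colleagues,

Unequal starting material is the usual concern, but your single batch and equal loading dispose of it. The harder matter is that your treatments may alter how strongly the material registers, as well as how much there is. A ranking then favours whichever treatment makes it easiest to detect. Ion-conductance microscopists face something similar: their probe's hovering distance varies with surface charge, so equally thick films can appear to have different heights.

For you, the extra variable is molecular motion. An additive that leaves fewer but faster chains could give the strongest INEPT and win undeservedly. Age alone can also raise and sharpen INEPT while solid is present, probably because the remaining liquid protein tumbles more quickly. That finding isn't consistent across labs, so please include an additive-free rotor to check it.

We suggest recording both spectra at packing, several times over two days, and weekly thereafter. Solid can show within hours, so don't define the first point as fully liquid. Fit separate curves, because INEPT may go on rising when CP has stopped. We should also measure proton and carbon transverse relaxation for every additive and age. Rank on INEPT areas corrected for relaxation during transfer, with CP alongside, and treat between-session differences of about 10% as unresolved.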